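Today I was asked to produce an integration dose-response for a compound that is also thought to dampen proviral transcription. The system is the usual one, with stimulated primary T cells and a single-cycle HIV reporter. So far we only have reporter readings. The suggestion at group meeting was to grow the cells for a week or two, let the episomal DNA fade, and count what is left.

What is left would depend on who grew. Expressing cells apparently fall behind, so my untreated reference would shed proviruses while silenced ones lingered under drug. I could get a flat or backward curve from a good inhibitor.

I'll build the curve from roughly day 3 instead, using nested Alu-LTR qPCR per single-copy gene, relative to vehicle, so episomes aren't counted. Outgrowth is only inferred, so I'll resample near day 7 and compute late over early copies. If that fraction grows with dose, I'll report the late numbers as persistence only.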